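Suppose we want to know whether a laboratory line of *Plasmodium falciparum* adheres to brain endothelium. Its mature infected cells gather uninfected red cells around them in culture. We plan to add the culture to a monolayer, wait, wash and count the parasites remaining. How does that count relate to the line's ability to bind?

The count equals cells added, times the fraction attaching, times the fraction surviving washing. Poor contact or washing losses can therefore mimic inability to bind. Rosettes probably obstruct contact, and rings haven't yet formed them.

Hence, add unpurified rings, coculture undisturbed overnight, and invert the slide in warm medium for 30 minutes so unbound cells fall away. This whole protocol lifts IT/R29 binding on HBEC-5i roughly eightfold, although laboratories' results disagree. Check it against one-hour trophozoites with matched medium, washing and controls, and adopt it if rings clearly bind better.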